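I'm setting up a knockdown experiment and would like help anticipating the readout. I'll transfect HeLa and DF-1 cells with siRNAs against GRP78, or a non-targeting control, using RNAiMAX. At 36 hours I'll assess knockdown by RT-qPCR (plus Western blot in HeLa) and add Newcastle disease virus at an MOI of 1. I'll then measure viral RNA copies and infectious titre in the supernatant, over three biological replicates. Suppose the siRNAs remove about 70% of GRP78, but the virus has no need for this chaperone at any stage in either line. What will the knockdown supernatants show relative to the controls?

If the virus doesn't need GRP78, removing it should leave entry, replication and release intact. So I imagine getting a lower yield anyway, with convincing qPCR and Western results, and ask what those controls would have missed.

The obvious candidate is cell loss. Both knockdown measurements are normalised to RNA or protein from surviving cells, whereas supernatant virus depends on how many productive cells are in the well. The non-targeting siRNA covers lipid toxicity but not the cost of losing an essential chaperone. To produce a convincing twofold drop, though, I would need to lose roughly half the productive cells. GRP78 is abundant and long-lived, so its level falls gradually, and about 30% remains here. Cultured lines generally tolerate that over a couple of days, helped by induction of other chaperones. A rough 10 to 20% deficit in cell number would cost only about 0.05 to 0.1 log, which is within ordinary titration scatter. I would count viable cells in parallel wells at infection and harvest, particularly for a late harvest, but I don't expect a large loss.

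The other candidate is the unfolded protein response, which could slow translation in cells that still look alive. Some activation is likely. However, it would take strong, sustained inhibition to cut virus output severalfold, and partial depletion more often gives an adaptive response in which translation largely continues. I regard that as a possible small effect, with nothing here suggesting it will dominate.

I therefore expect the knockdown supernatants to contain about the same viral RNA copy number and infectious titre as the non-targeting controls in both HeLa and DF-1 cells, with no meaningful change in the ratio of RNA to infectious virus, despite clear knockdown.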